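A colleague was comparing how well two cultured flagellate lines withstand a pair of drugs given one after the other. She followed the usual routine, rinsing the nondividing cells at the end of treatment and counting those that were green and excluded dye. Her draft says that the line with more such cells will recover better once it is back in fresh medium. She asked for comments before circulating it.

The draft claims recovery, but the counts establish only membrane integrity and retained protein. Quiescent cells can keep both and mostly fail to divide again, whereas a seemingly empty culture may regrow from a handful of cells. Her ranking could therefore reverse. She should follow independent, washed cultures of each line under each schedule, alongside controls that received only the first drug, and check weekly for multiplication. The result to report is the number regrown out of the number started, by a stated day, with a binomial interval.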